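Seeing cargo arrive normally in a yeast mutant's peroxisomes, a hasty reader would declare transport intact. Yet the carrier, Pex7, is so plentiful that delivery can continue despite a real defect, which emerges when carrier is made scarce.

Similarly, chloroquine can reduce the molecules that display antigen on dendritic cells while a control with ready-made peptide looks normal, probably because abundant peptide saturates the responding T cells. In both tests, plenty conceals a loss.

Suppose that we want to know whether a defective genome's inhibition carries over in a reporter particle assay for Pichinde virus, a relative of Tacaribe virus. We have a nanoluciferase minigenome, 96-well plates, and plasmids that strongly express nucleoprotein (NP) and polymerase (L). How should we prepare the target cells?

Adding those plasmids could create another surplus that holds output up.

| Case | Abundant | Loss overlooked |
|---|---|---|
| Yeast | Carrier | Transport |
| Dendritic cells | Peptide | Antigen display |
| Targets | NP and L | Minigenome delivery or copying |

The risk is a false "no carryover". With Tacaribe, extra NP and L brighten targets but largely hide interference despite reduced minigenome packaging, probably by relieving competition. For Pichinde, this is a suspicion to test.

Make untransfected targets the primary readout, provided that their signal clearly exceeds background from producers lacking L and falls when supernatant is diluted. Split each supernatant between these and supplemented targets. Within each set, divide signal with the defective genome by signal without it. Masking should give a ratio below one in untransfected cells and near one in supplemented cells.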